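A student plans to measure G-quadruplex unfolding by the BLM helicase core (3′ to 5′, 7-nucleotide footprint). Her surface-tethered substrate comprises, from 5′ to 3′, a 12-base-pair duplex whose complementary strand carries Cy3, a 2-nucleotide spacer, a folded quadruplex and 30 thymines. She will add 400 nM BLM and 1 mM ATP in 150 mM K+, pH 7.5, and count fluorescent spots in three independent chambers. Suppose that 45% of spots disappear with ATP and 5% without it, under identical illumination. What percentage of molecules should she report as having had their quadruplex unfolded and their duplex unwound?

BLM loads on single-stranded DNA and travels from 3′ to 5′. On this substrate it will bind the 30-thymine tail, meet the quadruplex, and only then reach the duplex. Unwinding the duplex releases the Cy3 strand from the surface, so the spot disappears.

For spot loss to report quadruplex unfolding, BLM must have no easy way to reach the duplex while leaving the quadruplex intact. Could it start from the spacer or from the quadruplex itself? The spacer offers only 2 nucleotides against a 7-nucleotide footprint, so it is too short for productive loading. BLM may bind a folded quadruplex, but its motor needs a single strand to track along, and exposing enough of one beside the duplex means opening the quadruplex. The long tail is by far the best loading site, and 150 mM K+ favours the folded state. Bypass is therefore unlikely to contribute appreciably.

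The 5% lost without ATP, under the same illumination, covers photobleaching and spontaneous loss of the labelled strand. Subtracting this gives 45% − 5% = 40%. Allowing for the fact that only 95% of spots would otherwise have survived gives 40/95, or about 42%, which is practically the same. She should make the subtraction for each of the three chambers and give the mean and spread.

She should report that about 40% of molecules had their quadruplex unfolded and their duplex unwound in an ATP-dependent manner.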